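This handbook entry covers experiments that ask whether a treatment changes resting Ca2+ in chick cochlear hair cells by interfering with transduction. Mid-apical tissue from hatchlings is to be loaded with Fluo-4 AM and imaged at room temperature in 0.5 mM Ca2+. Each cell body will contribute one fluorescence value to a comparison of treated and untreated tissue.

1. Load with 10 µM dye for 15 minutes at room temperature, which seems to trap less than 37°C. Wash for at least 15 minutes. Expect a diffuse lower soma and apical puncta.
2. Outline the lower half of the soma. **This is the key choice.** Breaking tip links before loading roughly halves the signal there and in bundles. The punctate top appears to stay bright, though only example images and individual profiles show this, so a whole-cell outline may understate changes.
3. Plot several bundle-to-base profiles per group to confirm that the box excludes puncta. Reduce the gain first, because settings that reveal bundles saturate the soma.
4. Image already loaded cells before and after 100 µM tubocurarine, with a sham alongside. Loading first keeps reduced uptake from mimicking a response. Measure upper, lower and whole soma, since the lower half has no proven advantage.
5. Decide against the sham. If neither half dims, check transduction and loading. If both dim equally, use the whole soma. If the lower dims more, keep that box.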